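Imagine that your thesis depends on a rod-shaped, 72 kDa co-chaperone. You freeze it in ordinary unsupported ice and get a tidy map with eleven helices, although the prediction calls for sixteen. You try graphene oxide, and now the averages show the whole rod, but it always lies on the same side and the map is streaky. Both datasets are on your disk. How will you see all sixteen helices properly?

Many of you will say to tilt the graphene oxide. But a small protein has little signal to spare, and you haven't finished with your first dataset. Eleven helices is what most of those molecules show. Some may have all sixteen, and they may face other ways.

So learn from the graphene oxide averages what the complete end looks like. Bring back all your unsupported particles, even the discards. Now comes the crucial move: set aside those beautiful, crowded classes of short rods. Classify what's left in 2D with more classes, and keep going until new full-length views stop turning up. Tiny classes count, provided you see helices and the complete end. Don't hand this decision to 3D classification, which can leave short and long rods mixed.

Do the survivors supply different directions? Then combine both intact sets, drop duplicates, refine and recount your helices.

This rests on experience with a single protein, so check how many you actually recover. If the views aren't there, pilot a tilt of 30–35°. It can help below 100 kDa, though it doesn't always.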